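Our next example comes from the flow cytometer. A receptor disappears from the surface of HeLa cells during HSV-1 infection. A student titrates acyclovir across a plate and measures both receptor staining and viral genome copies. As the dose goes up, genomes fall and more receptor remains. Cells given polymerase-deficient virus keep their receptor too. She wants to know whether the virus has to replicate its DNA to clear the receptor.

A smooth dose curve is persuasive, but think about what else she titrated. Each step removed templates, and with them viral transcripts. The deficient virus simply sits at the far end of that same slope. If the receptor responds to how much the virus expresses, she could get this very curve.

To pull the two apart, she needs an ICP4 mutant on the plate. It is stuck earlier in the cycle, yet it can leave more viral RNA, because its immediate-early genes keep running.

Have her split each culture for staining, genome qPCR and sequencing. She takes equal total RNA, verifies steady rRNA, and adds spike-ins before depletion. Then she divides viral reads by spike-in reads and multiplies by a million.

Now, if the mutant clears the receptor without amplifying its genome, and surface biotinylation agrees, replication is not essential. It might still contribute normally, and the mutant might use a route of its own. If the receptor stays, she must look at the RNA. That failure argues for dependence only if expression reached levels that otherwise accompany receptor loss.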